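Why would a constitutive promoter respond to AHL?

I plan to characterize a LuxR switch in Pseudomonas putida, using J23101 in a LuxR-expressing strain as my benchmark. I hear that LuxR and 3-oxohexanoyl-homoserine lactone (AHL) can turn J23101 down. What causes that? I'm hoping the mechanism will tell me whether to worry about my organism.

The molecular mechanism is unknown, so it can't settle your case.

The behavior itself is established in E. coli TOP10 growing in supplemented M9, with a low-copy red reporter and strong LuxR expression. There, J23101 loses about three quarters of its output at 20 μM AHL, and less between 10 nM and 1 μM. Both LuxR and AHL are required, and many other promoters are untouched. That selectivity is why dosing sample and benchmark alike fails: the denominator shrinks and the switch looks too strong.

For P. putida, this is a reason to check before trusting a dosed benchmark. You would grow it with solvent and with your top dose, beside an identically treated promoter that escapes the repression, as PlacIQ does in TOP10. A fall in J23101 alone means specific repression. A fall in both suggests a global effect, which a fixed denominator won't correct. No fall means matching is fine at that dose.

Withholding AHL needs no such test, though. Give your benchmark solvent only, and divide the switch's activity at every dose by that single value.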